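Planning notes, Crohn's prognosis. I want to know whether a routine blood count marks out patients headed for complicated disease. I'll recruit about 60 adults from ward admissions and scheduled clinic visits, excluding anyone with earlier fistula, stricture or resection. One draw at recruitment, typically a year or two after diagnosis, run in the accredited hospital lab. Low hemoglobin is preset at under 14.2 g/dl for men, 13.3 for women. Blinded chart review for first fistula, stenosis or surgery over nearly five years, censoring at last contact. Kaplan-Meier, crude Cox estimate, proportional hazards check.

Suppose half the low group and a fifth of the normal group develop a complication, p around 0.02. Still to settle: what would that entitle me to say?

The first thing I'd weigh is that ward patients will often be flaring, and inflammation both lowers hemoglobin and precedes complications. That could explain much of the association, even all of it. But you are asking whether the count marks out patients at risk, and a marker that works by reflecting inflammation still does that. Flares would undermine a claim that hemoglobin is causal or adds information beyond disease activity, and your question requires neither.

A more direct concern is that a silent stricture or fistula could already be present at the draw, so that low hemoglobin detects a complication instead of anticipating it. With roughly equal groups, you would have about 15 events against 6. Existing disease would have to account for a good part of those nine extra events to change the reading. Excluding known complications and following patients for nearly five years makes that less likely, and your curves will show whether the excess is bunched in the first few months, particularly as surgery during the recruiting admission.

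You would be entitled to say that, among these hospital-managed adults with no previous complication, a single hemoglobin below your preset thresholds identified a group at higher risk of subsequent fistula, stenosis or surgery, about 50% against 20%. Assuming similar group sizes and follow-up, the crude hazard ratio would be roughly 3, with a 95% interval of roughly 1.2 to 8, so the size remains loosely estimated. Call it low hemoglobin and give the cutoffs, since they sit above the usual anemia limits. Report it as an unadjusted prognostic association for a draw taken a year or two after diagnosis. Whether it improves on CRP and clinical assessment, or whether correcting it would help, remains open.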